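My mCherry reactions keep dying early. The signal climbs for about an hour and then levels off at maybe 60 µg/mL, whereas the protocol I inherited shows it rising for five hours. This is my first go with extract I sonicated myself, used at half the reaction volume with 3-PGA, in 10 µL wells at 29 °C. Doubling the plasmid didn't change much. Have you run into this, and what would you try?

This is a common problem with a first homemade extract, and my best bet is that the inherited recipe doesn't suit your batch. Half the reaction is a lot of extract, and the plasmid result suggests that DNA isn't limiting. Because mCherry matures slowly, synthesis probably stops well before the signal levels off.

I'd consider these causes, in order:

1. The extract fraction or magnesium is wrong. Extra extract brings salts and enzymes that burn through the energy supply, and the released phosphate ties up magnesium. Try 25, 33 and 50% extract against 4, 8, 12 and 16 mM magnesium glutamate, then tune potassium around the best well. If a Bradford puts your reaction well above the usual 10 to 20 mg/mL of extract protein, also try 1.5 and 2 times the NTPs at 50%, retuning magnesium. Concentrated E. coli extract can need more NTPs, though the same increase can inhibit a dilute reaction.
2. The energy mix is weak or running out. Try a proven aliquot, or make it fresh and check that the 3-PGA stock is near pH 7.5. Adding 10 to 15 mM maltose often extends these reactions by recycling phosphate.
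3. The extract was damaged or poorly cleared. For the next prep, harvest in mid-log phase and sonicate in ice water with 10 second pulses and at least equal rests, comparing three total energies. If your protocol omits them, try an hour's runoff at 37 °C, another spin and a short dialysis.
4. The wells are drying out or short of oxygen, which mCherry needs to mature. Seal them well, leave headspace, fill neighbouring wells with water and shake between reads.

To tell these apart, run the grid with a few spare wells at your current conditions. At the plateau, give one fresh 3-PGA and amino acids, one 3 mM extra magnesium and one the same volume of water, mixing each. Recovery with the first points to depletion, and with the second to phosphate buildup. A rise even with water suggests oxygen or drying.

If you can borrow a working extract, include it with your premix. If it runs for five hours and nothing rescues yours, make a new batch rather than tuning further.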